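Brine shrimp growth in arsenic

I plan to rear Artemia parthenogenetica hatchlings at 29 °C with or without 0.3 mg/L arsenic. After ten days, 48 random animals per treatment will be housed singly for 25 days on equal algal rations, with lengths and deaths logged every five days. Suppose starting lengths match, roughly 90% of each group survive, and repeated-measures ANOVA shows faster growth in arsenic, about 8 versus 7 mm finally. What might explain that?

A greater mean length can arise because individuals grow more or because small individuals disappear from the sample. The second possibility deserves a calculation, since arsenic might preferentially kill the smallest animals.

At 90% survival, each group loses about five of its 48 animals. In the extreme case, arsenic removes exactly the smallest five while control deaths are unrelated to size. For a roughly normal distribution, removing the bottom tenth raises the mean by about 0.2 standard deviations. Taking a rough standard deviation of 0.5 to 1 mm, that yields only 0.1 to 0.2 mm. Producing the whole 1 mm gap would require a standard deviation near 5 mm, which is implausible for animals averaging 7 to 8 mm. Put another way, the five dead animals would have to have been destined for a length below zero for the group's true mean to be 7 mm.

Selection could also occur during the first ten days, before individual records begin. However, matched starting lengths argue against a size filter. Arsenic would have to select strongly for later growth potential without affecting current size, which is unlikely unless early losses were heavy and unequal. Single housing and equal rations also prevent survivors from benefiting from food left by the dead.

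The likeliest reading is therefore that individuals really did grow faster under this exposure, ending about 14% longer. Plausible explanations are low-dose stimulation (hormesis) or a shift of resources from reproduction into body growth, since these females should mature during the experiment. An indirect effect through the algae or associated bacteria is also possible. Length records alone cannot separate these mechanisms, and greater length need not mean greater fitness. Recording age at first brood and offspring numbers would show whether the extra growth carries a reproductive cost.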